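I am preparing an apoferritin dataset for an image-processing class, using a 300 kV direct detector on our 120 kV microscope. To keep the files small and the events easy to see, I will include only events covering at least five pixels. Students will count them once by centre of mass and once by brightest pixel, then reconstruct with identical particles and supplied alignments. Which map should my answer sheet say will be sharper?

Notice that you are selecting the broadest signals and then averaging over each to find its source. A signal is often broad because something extra has spread out on one side. The mean follows that extra material, whereas the maximum can stay put.

In your events, the extra is weak charge, probably deposited by backscattered electrons, while the brightest pixel appears to stay near the point of entry. Your size filter selects just the events in which the centre of mass goes astray. An answer sheet promising that sub-pixel averaging wins would mark correct work as wrong.

Write that the brightest-pixel map should be clearly sharper, perhaps by over half an ångström. Run the exercise yourself first, since both the margin and the order are established for only one detector model.

I would also add a third reconstruction, in which every pixel of an N-pixel event receives 1/N of a count. Expect this to be the best of the three, because it suppresses the fine-scale noise from poorly located electrons. Finally, supply some smaller events, for which the two point methods should roughly tie. Then have the class combine the data as they should in practice, with centroids below five pixels and evenly spread counts for the rest.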